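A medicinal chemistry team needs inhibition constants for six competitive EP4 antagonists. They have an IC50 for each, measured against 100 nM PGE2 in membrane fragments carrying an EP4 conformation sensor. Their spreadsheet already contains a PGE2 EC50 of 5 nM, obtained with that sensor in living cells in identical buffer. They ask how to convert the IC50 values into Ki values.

An unamplified sensor approximately tracks occupancy. With agonist concentration A, half-maximal concentration K and a Hill slope of one, its fractional response is f = A/(A + K). A competitor at concentration B multiplies K by (1 + B/Ki). Solving for a halved response gives:

Ki = IC50/(1 + A/K).

K must therefore come from the preparation that supplied the IC50. Prostanoid receptors often lose affinity on fragmentation, despite identical buffer, so anticipate a K around 10 to 30 times higher, here 50 to 150 nM. The divisor then falls from 21 to between 3 and 1.7. Using 5 nM would make Ki roughly tenfold too low.

To locate K, apply 50 nM PGE2 to membranes, then saturate the same sample. Rearranging the first equation gives K = A(1 − f)/f. Refine this with eight half-log points from 1.5 nM to 5 µM, confirming the plateau.

Laboratories differ on this shift, so check it against intact cells alongside. Label each Ki as a membrane value, since antagonist affinity can weaken too.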